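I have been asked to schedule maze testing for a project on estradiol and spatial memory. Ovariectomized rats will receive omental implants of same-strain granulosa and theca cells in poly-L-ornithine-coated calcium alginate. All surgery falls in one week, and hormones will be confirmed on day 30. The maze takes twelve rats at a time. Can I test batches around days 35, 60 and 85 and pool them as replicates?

Pooling assumes that an implant gives the same treatment at every age. Yet a material left in the body can change, and the output of the cells inside may change with it. A dose verified once can then differ between supposed replicates.

Here my first batch would be tested on the verified estradiol level, and my last might be getting appreciably less. Averaging them could dilute a real memory benefit. Comparing them could persuade me that the brain stops responding to estradiol.

With these capsules, estradiol can start falling around day 40-60 while progesterone stays flat and FSH and LH stay suppressed. Intact explants full of viable cells would not exclude it either. Other calcium formulations have held up in other hands, for unknown reasons, so I need our own curve.

I will stagger the surgeries so that every batch reaches the maze at day 30, with empty-capsule and ovary-intact rats in each. I will also book weekly estradiol through day 90 before we adopt any later testing slot, and pool across implant ages only if exposure proves comparable. If estradiol alone falls, I will suspect the gel, possibly calcification, ahead of luteinization. The next step would be to pilot strontium crosslinking beside calcium, since limited evidence suggests that it prevents the decline.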